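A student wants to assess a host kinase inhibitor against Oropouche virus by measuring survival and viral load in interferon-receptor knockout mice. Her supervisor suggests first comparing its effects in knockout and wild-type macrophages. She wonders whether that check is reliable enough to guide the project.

**What does skipping it risk?**
She might discard a useful drug. Trifluoperazine fails against dengue in receptor-deficient AG129 mice and their macrophages despite working in wild-type macrophages, and hers could conceivably do the same.

**What can it establish?**
Drug-versus-vehicle measurements of viral RNA and titer in each strain's viable, productively infected cells reveal a strain difference. They establish neither its cause nor therapeutic benefit.

**How should she act?**
If knockout cells respond, she should trust an adequately dosed mouse test. If only wild-type cells do, she should keep efficacy open and test primary human cells.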